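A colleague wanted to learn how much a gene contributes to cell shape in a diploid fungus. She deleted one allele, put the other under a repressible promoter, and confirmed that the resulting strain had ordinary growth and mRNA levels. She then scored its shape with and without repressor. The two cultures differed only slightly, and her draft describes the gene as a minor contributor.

Her reference culture has already lost one allele and the gene's own regulation. It could be misshapen before any repressor is added, even with ordinary growth and mRNA, leaving little for repression to change. She should score shape side by side in the parent, her strain, and her strain with a native-promoter copy restored, each with and without repressor. If the untreated strain departs from the parent and the restored copy corrects it, her comparison missed part of the gene's contribution. She should then report the repressed value relative to the equally treated parent.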